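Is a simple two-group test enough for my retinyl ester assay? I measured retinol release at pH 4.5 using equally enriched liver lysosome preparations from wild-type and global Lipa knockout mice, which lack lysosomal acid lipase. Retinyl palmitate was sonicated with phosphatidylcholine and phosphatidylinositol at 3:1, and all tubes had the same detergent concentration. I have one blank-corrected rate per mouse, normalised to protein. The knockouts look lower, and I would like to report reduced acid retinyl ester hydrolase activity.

The phosphatidylinositol in your emulsion supplies the negative charge that lysosomal acid lipase needs. Without such a lipid, the enzyme underperforms, and other acid lipases can leave the two genotypes looking alike. Your recipe already covers that, so yes, go ahead with the usual analysis.

Run Welch's t-test on the per-mouse rates, show the individual points, and give the difference in means with a 95% confidence interval. If that interval supports a decrease, your proposed wording is justified. List the phospholipid ratio in your methods.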